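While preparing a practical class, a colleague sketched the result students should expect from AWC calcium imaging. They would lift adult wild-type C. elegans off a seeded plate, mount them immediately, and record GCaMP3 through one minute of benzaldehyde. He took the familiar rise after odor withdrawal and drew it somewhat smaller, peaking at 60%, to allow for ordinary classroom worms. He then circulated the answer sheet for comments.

The words "mount them immediately" decide the answer, because these animals will have just been eating. He should draw an approximately flat line, with mean ΔF/F₀ near zero after withdrawal. Time away from food is a prerequisite for the familiar rise, so his sketch is likely to be wrong by its entire height. Why this happens is unresolved, and not every lab sees the same thing. He should rehearse the exercise before printing the sheet.

To give students a response to look at, he needs to add a stay on a plate without bacteria. Its length has to be found by trying separate worms at, say, 0, 15, 30, 60 and 120 minutes and taking the earliest time that works consistently. Students should note the full delay from food to stimulus, counting mounting and time in the chip, and keep it equal among starved groups. They also need recordings with no odor, since a long fast can make AWC more active on its own.

The class should pool at least ten worms per condition. Each trace is converted to (F − F₀)/F₀, where F is fluorescence and F₀ is its average over an agreed baseline window. Students then plot each worm's post-withdrawal peak with the mean, next to peaks from buffer-only switches. Otherwise they may mistake the highest point of the noise for a small response.

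When a bench gets flat traces, a starved wild-type group run that same session is the useful check. A response there clears both the indicator and the odor line, whereas adding more odorant will probably achieve nothing. Any mutant extension should include both feeding states. Worms without CMK-1 kinase respond even when fed and could otherwise seem simply more sensitive.

Finally, the sheet should explain that a flat trace excludes neither smelling nor an undetectably small signal. Other cells, longer pulses and better sensors require their own fed and starved tests.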